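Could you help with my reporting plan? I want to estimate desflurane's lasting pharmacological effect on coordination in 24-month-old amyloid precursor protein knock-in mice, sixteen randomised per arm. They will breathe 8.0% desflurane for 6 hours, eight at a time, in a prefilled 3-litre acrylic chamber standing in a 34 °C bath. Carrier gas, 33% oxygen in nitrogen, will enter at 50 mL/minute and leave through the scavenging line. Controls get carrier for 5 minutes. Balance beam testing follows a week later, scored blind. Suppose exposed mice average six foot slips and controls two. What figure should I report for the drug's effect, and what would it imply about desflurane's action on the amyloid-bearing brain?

Start by comparing your gas flow with what the mice exhale. At roughly 0.5–1 mL of carbon dioxide per minute each, eight anaesthetised mice produce 4–8 mL/minute. With only 50 mL/minute of fresh gas, the chamber heads towards roughly 8–16% carbon dioxide. Its time constant is about an hour, so they spend most of the exposure severely hypercapnic. They also consume roughly 5–10 of the 16.5 mL of oxygen supplied each minute, pulling 33% down to around 14–24%.

Respiratory depression from 8% desflurane will worsen the acidosis and may add hypoxaemia, but even normally breathing mice would suffer in this atmosphere. Some may die. Your five-minute controls experience almost none of it.

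You therefore have no figure to report for the drug's effect. The four extra slips, a threefold difference, reflect desflurane combined with hours of rebreathing, and the contributions can't be separated. Without wild-type arms, they also say nothing specific about amyloid.

Before running this, raise the flow to roughly 2–3 L/minute, confirm chamber carbon dioxide below about 0.5%, and monitor oxygen and desflurane. Give controls six matched hours at normal body temperature, and check blood gases in separate exposed animals.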